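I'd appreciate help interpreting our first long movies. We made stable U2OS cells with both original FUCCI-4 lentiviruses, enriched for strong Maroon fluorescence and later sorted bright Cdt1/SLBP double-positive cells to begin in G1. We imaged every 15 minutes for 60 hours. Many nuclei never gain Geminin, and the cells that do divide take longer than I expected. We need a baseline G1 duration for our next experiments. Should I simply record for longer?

Tracks like these can arise when cells leave the cycle and accumulate Cdt1 and SLBP while Geminin stays low. A bright double-positive gate collects those quiescent or senescent cells. Your dividing cells may have a separate problem, since stable lentiviral H1-Maroon1 can reduce U2OS proliferation. Longer recording would correct neither.

1. Count your line alongside parental cells over several days. Evidence against the fusion is sparse, and your movies alone cannot establish the cause.
2. Rebuild without H1-Maroon1, which interphase staging does not require. Confirm the EcoRI sites, digest, gel-purify and recircularize the backbone, then sequence the junction.
3. Put different resistance genes on the two vectors, package each alone, co-transduce and apply both drugs for four to seven days.
4. Wait at least 48 hours after passage, then sort G1 as Geminin-low with modest Cdt1 and moderate SLBP. Exclude the brightest corner, using low Ki67, high p21 and large nuclei in a companion culture to define it.
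5. Recheck growth, verify DNA content and repeat the 60-hour movie before reporting a baseline.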